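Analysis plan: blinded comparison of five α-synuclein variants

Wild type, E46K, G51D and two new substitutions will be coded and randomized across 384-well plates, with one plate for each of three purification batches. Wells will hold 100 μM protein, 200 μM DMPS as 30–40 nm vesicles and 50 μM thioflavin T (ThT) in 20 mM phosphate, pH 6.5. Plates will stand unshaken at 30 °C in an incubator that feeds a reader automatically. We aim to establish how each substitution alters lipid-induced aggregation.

Duration matters most. Every plate will be read at 20-minute intervals for at least 400 h, with 600 h scheduled. G51D can remain flat for about 200 h, and E46K can pause between successive rises. Both can eventually reach 50 or more times the wild-type signal, so ending at the first plateau could invert our ranking.

1. We will use nonbinding plates, foil seals and 0.01% sodium azide. Gain will be fixed with the wild-type plateau below 1% of the detector range, so that clipping does not pass for leveling off.

2. We will collect a circular dichroism spectrum at the outset. Spare wells will supply spectra and electron micrographs at 200, 400 and 600 h, because fibrils can thicken and gain β-sheet at constant fluorescence.

3. From 400 h, readings may end only if all variants have risen and flattened. For each well, the highest minus the lowest 12 h median in the preceding 100 h must be below 5% of its total rise. Any new rise resets that window. At 600 h, unresolved wells will be followed further or labeled still rising or not detected.

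4. Before unblinding, we will view each trace on linear and logarithmic axes, tabulate the midpoint and height of every transition, and rank variants at 24, 100, 200 and 400 h and the last shared reading.

5. A late rise will be accepted if it recurs across batches, with a stronger β-sheet signal near 218 nm and visible fibrils. None will be discarded without these checks.

6. Any claim about yield will rest on remaining soluble protein, since brightness does not measure fibril mass.

The stopping rule is unvalidated, and the expected timings come from a single laboratory. We will check both against our own traces and will not treat 600 h as proof of completion.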